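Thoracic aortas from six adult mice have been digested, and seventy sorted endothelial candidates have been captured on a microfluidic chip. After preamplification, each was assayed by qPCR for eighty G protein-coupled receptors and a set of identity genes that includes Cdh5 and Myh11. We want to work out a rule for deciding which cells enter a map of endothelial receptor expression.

These cells came from a wall dominated by smooth muscle, so all may carry trace Myh11. Preamplification makes traces detectable, and requiring absence could therefore reject all seventy.

Each cycle roughly doubles the product, so a cell with R-fold less transcript appears log2(R) cycles later. Hence, measure real aortic muscle cells and cut midway between the two median Cts, keeping Cdh5-positive cells with later or undetected Myh11. Evidence is scant, so verify a clear gap there.

Because one gene cannot prove identity, also check for endothelial Gpr116 and Eltd1 with little or no muscle Lgr6 and Mrgprf.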